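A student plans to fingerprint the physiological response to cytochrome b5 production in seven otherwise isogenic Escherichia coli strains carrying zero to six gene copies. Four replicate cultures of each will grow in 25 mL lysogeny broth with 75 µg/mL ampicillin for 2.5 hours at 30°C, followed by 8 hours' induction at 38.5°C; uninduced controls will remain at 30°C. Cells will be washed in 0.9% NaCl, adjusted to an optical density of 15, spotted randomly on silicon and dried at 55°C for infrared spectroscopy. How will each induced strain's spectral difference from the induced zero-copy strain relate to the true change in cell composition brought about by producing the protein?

If the fingerprints misled despite satisfactory controls, the cause would have to arise only in producing cultures, since the induced zero-copy strain already accounts for heating and sample preparation.

One candidate is plasmid loss. Beta-lactamase depletes ampicillin, allowing non-producers to dilute the signal from heavily burdened strains. They would need to become a substantial fraction of the biomass, however. Expression is repressed at 30°C, and a batch culture allows only a few further doublings after induction, so a takeover is unlikely.

Another is strain-dependent medium pH. Lysogeny broth becomes alkaline as amino acids are consumed, but near-identical strains should differ by roughly a few tenths of a unit. E. coli buffers its cytoplasm well over that range, and washing removes the medium. Small growth or pH changes caused by production are also part of the response being measured.

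Each difference spectrum should therefore reflect the real average compositional change reasonably faithfully, growing broadly with the amount of cytochrome made, though not necessarily linearly with copy number. After normalisation, it will show relative changes in protein, lipid, nucleic acid and carbohydrate bands, combining the cytochrome itself with the host's response.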